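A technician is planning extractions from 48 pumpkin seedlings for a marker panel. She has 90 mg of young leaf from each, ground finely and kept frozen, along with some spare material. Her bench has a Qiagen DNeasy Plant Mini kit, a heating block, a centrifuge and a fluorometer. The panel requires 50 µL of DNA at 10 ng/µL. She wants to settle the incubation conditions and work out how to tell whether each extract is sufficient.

Begin with how a yield arises. A tissue mass m contains d nanograms of DNA per milligram. Lysis and clarification deliver a fraction r, the column retains a fraction b of that, and elution recovers a fraction e. The yield is therefore Y = m × d × r × b × e.

For equal portions of one powder, eluted alike, m, d and e cancel:

Y(unheated) / Y(heated) = [r(unheated) / r(heated)] × [b(unheated) / b(heated)].

Omitting heat thus pays only if binding improves enough to outweigh any loss of release. That may explain why young eudicot crop leaves can yield more at room temperature with the CTAB-based Norgen kit, where heat is suspected of dissolving polysaccharides that obstruct binding.

Pumpkin would be a candidate with that kit. However, DNeasy uses SDS, as its lysis buffer's detergent. The limited evidence for this chemistry gives no reason to expect a gain from omitting heat, and DNA might be lost. She should use the standard procedure:

1. Add Buffer AP1 and RNase A to the frozen powder in the handbook's amounts, and vortex.
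2. Incubate at 65°C for ten minutes, inverting two or three times.
3. Add the precipitation buffer, chill on ice for five minutes, and clarify as directed.
4. Bind, wash and elute according to the handbook, recording the recovered volume V in microliters.
5. Measure the concentration C in ng/µL by fluorometry, and calculate Y = C × V.
6. Check for A260/A230 near 2.0–2.2 and an intact high-molecular-weight band on a gel.

The panel needs 50 × 10 = 500 ng, so an extract is sufficient when Y is at least 500 ng and C is at least 10 ng/µL. Because dilution conserves DNA mass, she takes 500/C microliters of each eluate, using its own reading, and makes it up to 50 µL.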